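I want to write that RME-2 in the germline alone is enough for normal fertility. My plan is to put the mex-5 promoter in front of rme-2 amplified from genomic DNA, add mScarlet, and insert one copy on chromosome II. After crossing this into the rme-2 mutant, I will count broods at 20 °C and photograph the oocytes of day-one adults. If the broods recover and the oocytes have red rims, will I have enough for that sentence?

Amplifying from genomic DNA keeps the native introns, and this combination of the mex-5 promoter and tagged genomic rme-2 can give signal in the intestine, even at single copy. Restored broods would show that my fusion works. They would not show that it is confined to the germline, and oocyte photographs would leave out the tissue I need to see.

The cause is not established. Putative GATA sites in the introns might act as gut enhancers, but the promoter fragment or insertion site could be responsible instead. I need to look at the intestine whatever a motif search finds.

The comparison that matters most is with untagged worms, because gut granules glow on their own. I will grow transgenic and untagged animals to the same age and image them whole, with identical settings, in red and in a second channel such as green. Then I will compare gut cells well away from the gonad.

If brightness and pattern match, I will treat the glow as autofluorescence and report no detectable tag in the gut. A clear excess in red alone means that the tag is there. That would not tell me where it was made, so if I need to know, I will look for transgene RNA in the intestine.

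If the tag is there, the first thing to try is rme-2 cDNA with synthetic introns, keeping the promoter, tag and locus the same. I will image that line in the same way. Losing the gut signal while the germline stays as bright would implicate the native introns. If it persists, I will turn to the promoter, other retained sequence, the insertion site or protein arriving from the germline.

Finally, I will repeat the brood counts with the new line in the mutant. I will write my sentence only when rescue holds in animals without the gut signal.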